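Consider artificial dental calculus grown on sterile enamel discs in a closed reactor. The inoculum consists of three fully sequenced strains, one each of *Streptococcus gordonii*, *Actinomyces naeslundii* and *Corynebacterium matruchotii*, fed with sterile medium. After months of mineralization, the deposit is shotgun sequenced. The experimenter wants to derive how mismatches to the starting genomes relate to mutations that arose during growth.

Each read copies a source genome, so, approximately, mismatches = starting distance from the reference + new mutations + errors.

In natural calculus, the first term can dominate, as when *Candidatus* Tannerella abscondita maps to *T. forsythia*. Assembly and average nucleotide identity must then establish the source species.

In this reactor, every founder is sequenced and belongs to a different genus, so the first term is zero. Map to the three genomes together, discard ambiguous alignments, filter errors, and read the remaining variants as mutations in the usual way.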